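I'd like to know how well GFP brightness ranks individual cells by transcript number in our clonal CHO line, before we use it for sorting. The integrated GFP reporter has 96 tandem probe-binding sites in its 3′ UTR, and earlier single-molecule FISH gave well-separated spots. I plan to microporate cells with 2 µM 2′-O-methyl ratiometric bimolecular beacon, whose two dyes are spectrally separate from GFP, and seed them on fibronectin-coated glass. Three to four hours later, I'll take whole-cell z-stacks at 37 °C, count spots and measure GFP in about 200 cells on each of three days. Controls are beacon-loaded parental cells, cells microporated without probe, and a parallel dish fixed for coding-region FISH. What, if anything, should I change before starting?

You need spot counts to be an equally fair measure in dim and bright cells, so I would start with what else might vary between them. Probe delivery is the obvious candidate, because microporation loads cells unevenly. However, you are counting spots, each with 96 binding sites, so moderate differences in loading should alter their brightness more than their number. The reference dye also shows you which cells received little probe.

Bright cells could be undercounted if their transcripts overlap, but your earlier FISH gave well-separated spots. Movement during a live stack could cause some missed or duplicated spots, and the fixed dish should expose a substantial bias. False spots from degraded or trapped beacon should appear in the loaded parental cells, while the 2′-O-methyl backbone limits degradation. Spectral separation makes it unlikely that GFP itself will create a correlation by leaking into the probe channels.

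The measured cells will also have been pulsed, replated and loaded with something that binds their RNA, unlike those you will eventually sort. Your cells microporated without probe help separate handling from beacon effects on GFP, and coding-region FISH supplies a count independent of beacon binding. Binding in the 3′ UTR leaves the coding sequence clear, and three to four hours gives little time for a conventional, stable GFP pool to change.

That stability does mean GFP reflects many hours of expression, whereas transcripts reflect a more recent period. The correlation may therefore be modest, but this would be a real limitation of sorting by GFP, which is exactly what you want to learn. About 200 cells on each of three days is ample to estimate it.

I would start as planned, and calculate the rank correlation between total cellular GFP and spot count for each day. As you analyze, use the FISH dish you already have to check that live counts cover a similar range. I am fairly confident that this design will give you a trustworthy answer.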